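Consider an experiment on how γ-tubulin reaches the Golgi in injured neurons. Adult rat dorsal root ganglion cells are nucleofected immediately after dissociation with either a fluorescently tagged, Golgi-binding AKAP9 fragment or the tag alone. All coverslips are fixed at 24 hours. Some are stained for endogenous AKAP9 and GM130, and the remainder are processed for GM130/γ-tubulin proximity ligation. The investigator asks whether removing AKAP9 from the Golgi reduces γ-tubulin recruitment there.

The standard approach is to displace AKAP9 with the fragment, whose weakness is that prolonged expression reduces neuronal viability. This matters in regrowth movies lasting into a third day, where dying cells pass for cells that cannot start an axon. Such recordings call for fluorescently marked CRISPR knockout. Here every coverslip is fixed at 24 hours, within the period in which the fragment is usable, so the experiment should proceed as designed.

First, use an antibody that recognises AKAP9 outside the fragment to confirm that the endogenous protein has left the GM130-positive region in tagged neurons. Next, count proximity ligation spots per tagged neuron without knowing the treatment. Average the counts within each animal, and compare them with tag-only cells fixed at the same time, since γ-tubulin recruitment is transient. Check cell morphology as for any transfection. Fewer spots alongside confirmed displacement support a role for Golgi-bound AKAP9 in recruitment.

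Switching to knockout would weaken this experiment. Depletion cannot be assumed by 24 hours, and whole-cell loss would not single out the Golgi pool.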